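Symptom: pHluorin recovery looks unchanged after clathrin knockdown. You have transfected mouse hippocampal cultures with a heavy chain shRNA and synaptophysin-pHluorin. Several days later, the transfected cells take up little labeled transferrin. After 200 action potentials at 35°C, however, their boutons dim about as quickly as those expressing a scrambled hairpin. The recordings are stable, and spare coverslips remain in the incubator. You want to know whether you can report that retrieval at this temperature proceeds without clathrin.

The likely cause is that enough clathrin remains for retrieval, though too little remains for transferrin uptake. With about a quarter left, uptake is largely lost and retrieval is nearly normal. Near an eighth, expect retrieval to slow severalfold. Do not assume that warmth or long trains bypass the requirement.

1. Extend the depletion to at least 90% loss, using a stronger hairpin or conditional deletion if necessary. Sample daily once loss approaches 70%, since a few percentage points can change the answer.

2. Immunostain for clathrin at every time point. Divide background-subtracted somatic signal in transfected cells by that in untransfected neighbors. Choose the endpoint from this ratio, because cultures deplete at different speeds.

3. Measure transferrin uptake and retrieval at those same times. Normalize traces as (F − baseline)/(peak − baseline), since depletion can shrink responses to long trains. Report the initial decay slope in percent per second. Time constants are unreliable when traces are almost flat.

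4. Plot both readouts against residual clathrin and locate the fall in each. This is the deciding step. If retrieval never falls, report only that it tolerates the depletion you reached. Place conflicting reports on this axis before proposing different pathways.

5. Verify any block. Hairpin-resistant wild-type clathrin should rescue it, and other endocytic proteins should be unchanged. External acid should quench the lingering signal, showing that the reporter is exposed to the bath and is not inside slowly acidifying compartments.

Results differ between labs, and these rough thresholds rest on somatic staining in one preparation, so check them against your own curve. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. Imaging after trains neither resolves ultrafast endocytosis nor identifies the step that fails.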